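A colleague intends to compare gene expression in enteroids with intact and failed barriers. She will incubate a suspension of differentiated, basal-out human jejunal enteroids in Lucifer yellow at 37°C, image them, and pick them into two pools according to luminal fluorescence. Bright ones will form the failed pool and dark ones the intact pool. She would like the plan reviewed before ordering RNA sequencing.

A gene list from these pools could attribute the expression of healthy enteroids to barrier failure. Such cultures accumulate Lucifer yellow behind intact junctions, so the bright pool could be full of sealed enteroids.

Because labs have had mixed results, she should pilot the classification on spare material. She should load with 100 µM dye for 30 minutes at 37°C, wash three times in calcium-containing medium without dye, and note the bright fraction. She should then measure those lumens against local background at 30, 60 and 90 minutes after dye addition. A matching loaded sample should receive 2 mM EDTA for 30 minutes.

Persistent signal that EDTA releases marks a working barrier, without excluding mild injury. Spontaneous fading could be leakage or bleaching. Enteroids already dark after washing cannot be assigned, since they either never loaded or emptied early. If these are common, she should image a sample in dye before and after EDTA.

Sequencing should wait for the pilot. She should define pools by retention if dye stays until EDTA, and by exclusion if it enters only afterward.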